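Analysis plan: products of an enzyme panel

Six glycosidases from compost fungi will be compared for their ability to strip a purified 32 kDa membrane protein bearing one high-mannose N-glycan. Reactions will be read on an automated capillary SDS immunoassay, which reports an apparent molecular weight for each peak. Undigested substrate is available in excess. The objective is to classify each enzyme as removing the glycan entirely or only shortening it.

Classification will depend on first showing that the instrument resolves the final sugar. Ladder-derived masses cannot establish this, since migration reflects charge, shape and SDS binding alongside mass.

Substrate will be digested to completion with Endo H, leaving one 203 Da GlcNAc, and separately with PNGase F, leaving none. Nonionic detergent will precede PNGase F. On slab gels, the Endo H product of a similarly sized membrane protein can run detectably slower. That evidence concerns one protein and does not guarantee capillary resolution.

Every run will therefore include untreated substrate and both digests in neighboring capillaries, at matched peak heights. The digests must separate reproducibly, beyond the variation between replicate capillaries. Otherwise, products in that region will be reported as "one sugar or none, unresolved."

If this criterion is met, products matching the PNGase F standard will be scored as consistent with complete removal, and slower products as probably retaining sugar. A further shift upon PNGase F treatment will confirm residual glycan, while no shift will count as inconclusive. Mass spectrometry will verify assignments, because asparagine-to-aspartate conversion may itself change mobility.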